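Past some point, driving a process harder gives less of what it's meant to make. My reading today offered two cases. When bacteria deliver editing plasmids by mating, surplus donors can engage each recipient so often that it dies, and the harvest of edited cells shrinks.

Likewise, a short polymer layer can protect a hydrogel implant from scarring, while a thick one can provoke more than bare gel does, probably because it grows rough. The mechanisms differ, but both reward restraint.

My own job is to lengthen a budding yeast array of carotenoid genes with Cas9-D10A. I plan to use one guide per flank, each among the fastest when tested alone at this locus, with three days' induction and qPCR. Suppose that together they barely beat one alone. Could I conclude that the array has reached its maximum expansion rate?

I'd have sampled only the top of the range, where overshooting can resemble a ceiling. My nicks stand for the donors or chain growth, and new repeats for the benefit. I could badly underestimate what this array can do.

So I couldn't claim a limit. Two strong nicks can be less than additive, perhaps because concurrent breaks spoil repair, and yeast's particular remedy is to soften just one. I'll keep the better guide and try two opposite partners, one with a third to half of its solo rate in this construct and one almost inactive. Either could multiply its effect. Triplicate comparisons of copies gained per generation should reveal whether the apparent ceiling can be passed.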